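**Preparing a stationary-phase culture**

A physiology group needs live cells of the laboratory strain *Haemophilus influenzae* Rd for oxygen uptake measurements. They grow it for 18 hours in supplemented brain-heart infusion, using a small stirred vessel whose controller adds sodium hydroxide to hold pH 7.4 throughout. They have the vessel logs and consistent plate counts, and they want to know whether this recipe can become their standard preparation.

Before fixing an overnight recipe, ask what the medium will be like at harvest. In an ordinary tube, *H. influenzae* acidifies its broth, which probably costs it viability in stationary phase. There, starting at pH 9.0 can leave roughly four times as many live cells at 18 hours as starting at 7.5, so it pays to test well above the usual growth optimum.

In this vessel, however, the controller neutralizes acid as it appears. The cells never sit in soured broth, and an initial reserve of base has nothing to correct. Nor does tolerance of an alkaline start imply that they would tolerate being held at pH 9.0 all night.

The group should therefore keep pH 7.4. Calibrate the probe, inoculate consistently, and confirm from the log that the set point held. At 18 hours, spread serial dilutions on chocolate agar and calculate CFU/ml as colonies × dilution factor ÷ ml plated. If that count meets the needs of the oxygen measurements, adopt the recipe as written.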